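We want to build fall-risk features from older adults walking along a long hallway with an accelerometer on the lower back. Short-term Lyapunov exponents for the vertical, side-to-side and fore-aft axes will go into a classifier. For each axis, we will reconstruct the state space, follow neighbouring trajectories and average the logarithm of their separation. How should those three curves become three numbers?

Neighbours separate roughly as d(t) = d(0)exp(λt), so ln d rises with slope λ. Gait is bounded, so the curve must bend, and the fitted slope depends on where the window ends.

That bend varies by signal. In healthy treadmill walking, it comes near 0.5–0.75 stride for vertical force, 1.5–2 for side-to-side centre of pressure, and later for fore-aft, perhaps through drift along the belt. Hallway accelerations may behave differently.

Therefore, plot each axis to its plateau for several participants. Keep a common window only if it lies within every rapid rise and small length changes barely matter. Otherwise fit each rise separately, and test the features under both choices.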